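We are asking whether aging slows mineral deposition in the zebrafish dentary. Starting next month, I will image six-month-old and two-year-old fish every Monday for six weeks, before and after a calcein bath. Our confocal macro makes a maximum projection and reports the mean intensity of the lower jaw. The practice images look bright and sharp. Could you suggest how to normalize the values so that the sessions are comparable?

Most people would subtract the prestaining image and divide by the first week's value. That fails here because the bath also labels the dead caps of breeding tubercles in the jaw skin, and a maximum projection keeps them wherever they outshine bone. Shed caps lose their signal within a day, with staining returning after 7–14 days, so successive Mondays could show false losses and recoveries.

Have the macro remove the epidermis before it projects. Map the tubercles at each visit in both sexes, then scan from skin to dentary with fixed settings, a pinhole near one Airy unit and a reflection channel for the surface. In side views of each stack, draw a boundary beneath the hollow cones and mask the skin. Measure a consistent stretch of bone, ideally clear of tubercles.

Now normalize as F = (mean bone − mean background) / mean fluorescent reference, and subtract the prebath F. Note spawning dates and inspect sudden one-sided drops. Because this correction is reasoned from anatomy, confirm it in sections at the end.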